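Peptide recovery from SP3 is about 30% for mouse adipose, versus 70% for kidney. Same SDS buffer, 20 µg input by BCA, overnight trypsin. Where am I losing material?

Lipid is the likeliest culprit, both inflating the BCA reading and interfering with bead binding.

- You may be starting with less than 20 µg. Run equal nominal amounts of both lysates on a stained gel. If adipose looks weaker, requantify after delipidation.
- Protein may be escaping during binding. If inputs match, run the dried supernatant and washes on a gel. Spin lysates hard and collect beneath the fat twice, then bind at 10:1 beads to protein in 70 to 80% ethanol.
- Greasy clumps may digest poorly. Boil the spent beads in SDS to check, and disperse them by bath sonication before adding trypsin.

If recovery stays low, precipitate with methanol and chloroform, redissolve in SDS and repeat the BCA. Avoid chilling SDS lysates to harden the fat, as SDS precipitates too.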